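Does applying a reagent mean that it has arrived? An oily insecticide dropped on a citrus psyllid, a small sap-feeding insect, can do almost nothing despite being completely dissolved. With a little surfactant, the same dose kills, probably through better wetting and uptake at the waxy cuticle.

In chromosome mapping, the enzyme MboI cuts DNA poorly in thick fixed sections, although a smaller nuclease works. Slow diffusion through crosslinked tissue is a possible reason. Both cases suggest that a sound reagent can fail in transit.

**Exercise.**

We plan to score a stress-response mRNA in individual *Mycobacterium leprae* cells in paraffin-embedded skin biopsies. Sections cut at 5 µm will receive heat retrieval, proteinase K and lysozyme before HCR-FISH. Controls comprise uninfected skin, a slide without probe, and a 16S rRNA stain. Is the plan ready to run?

**Solution.** The probes also face a barrier in transit. The capsule and mycolic acids correspond to the cuticle, while rRNA, like the smaller nuclease, is a control that succeeds too easily. Its abundance can mask poor entry, so every control could pass while expressing cells are scored negative.

The plan needs a pilot. Outside-in digestion can reveal single-operon mRNA in *M. tuberculosis*, though findings differ among laboratories and it is unproven in *M. leprae*. Surfactant alone is unlikely to serve, because much of this wax is covalently attached.

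Keeping RNase inhibitor present, treat sections successively with capsule glycosidases, SDS, proteinase K, achromopeptidase and brief acid. Apply TDM hydrolase (1 mg/mL) with lysin B (1.5 mg/mL) for two hours, then lysozyme, then heat. Probe a constitutive mRNA after each pretreatment, and adopt the longer one if it detects more.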